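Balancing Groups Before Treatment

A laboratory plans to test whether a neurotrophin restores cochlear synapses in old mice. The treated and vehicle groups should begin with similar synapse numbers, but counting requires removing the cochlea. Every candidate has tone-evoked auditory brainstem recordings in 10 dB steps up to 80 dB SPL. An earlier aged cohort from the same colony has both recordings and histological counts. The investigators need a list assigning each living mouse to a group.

Base the allocation on wave 1 amplitude at 60 dB SPL. Although 80 dB SPL seems safer against outer hair cell damage, the moderate tone predicts widespread synapse loss better, even when thresholds differ. Growth slopes offer no improvement.

Confirm that the poorest ears give measurable peaks. In the earlier cohort, fit synapses = b0 + b1 × amplitude at matching frequencies. Rank the candidates by predicted count, then randomize within consecutive pairs. Support for this level comes from one strain, so check it against 80 using animals withheld from the fit.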